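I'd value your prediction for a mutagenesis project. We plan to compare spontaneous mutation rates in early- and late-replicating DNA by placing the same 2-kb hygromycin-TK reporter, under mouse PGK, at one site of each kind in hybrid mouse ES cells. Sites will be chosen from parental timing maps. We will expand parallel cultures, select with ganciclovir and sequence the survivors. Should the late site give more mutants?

It may, but you are classifying each site before putting an active gene into it. A reporter can change the very property for which its location was chosen, and the comparison then spans a smaller range than its labels imply.

Your early site will presumably stay early, while the late one may move forward. If late replication does raise mutation rates, you would underestimate the effect, and might conclude that timing hardly matters.

This particular cassette, with mouse PGK, partially advances a silent late locus in mouse ES cells. Transcriptional elongation is the probable reason, and one locus cannot tell us how far yours would move. With human PGK, the same cassette gives resistance without a detectable advance, and that promoter preserves timing at the great majority of other sites examined.

Since you cannot excise your own reporter, use human PGK at both sites and confirm its identity by sequencing. Keep the transcript at 2 kb, terminated and facing away from long genes, because human PGK also advances timing when it drives a long transcript. Before expanding the cultures, run replicated, allele-resolved Repli-seq on both reporter lines and the parent, and proceed only if the late allele has kept its parental timing.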